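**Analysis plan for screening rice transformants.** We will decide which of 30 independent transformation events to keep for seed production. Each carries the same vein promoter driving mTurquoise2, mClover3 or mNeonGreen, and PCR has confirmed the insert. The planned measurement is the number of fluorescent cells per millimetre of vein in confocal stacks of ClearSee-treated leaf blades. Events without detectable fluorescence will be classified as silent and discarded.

Preparation will differ by reporter, because one brief fixation for all could make expressing events look silent after clearing. We will fix mTurquoise2 blades for 1.5 hours. Blades carrying mClover3 will be razor-scraped adaxially and then fixed for three hours. Both will receive fresh 4% formaldehyde with 0.1% Silwet L-77 under vacuum, cycled five times initially and every 15 minutes thereafter. We will score mNeonGreen in live scraped blades, since neither scraping nor overnight fixation preserves it adequately. Because the supporting evidence is qualitative, we will compare live and cleared pieces of known positives before discarding anything.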